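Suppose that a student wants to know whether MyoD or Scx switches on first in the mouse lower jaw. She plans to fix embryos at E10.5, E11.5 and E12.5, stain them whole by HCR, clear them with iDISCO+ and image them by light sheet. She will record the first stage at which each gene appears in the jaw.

**What will her plan miss?**
It will miss early facial Scx. Whole-mount jaws look negative at E11.5, yet fresh-frozen sections show low Scx in facial mesenchyme at that stage.

**Would extra probe make the negative trustworthy?**
No. Doubled probe clearly stains ribs and limb while the jaw stays blank.

**What should she do instead?**
She should freeze unfixed embryos in OCT, cryosection the jaw, run HCR for both genes on the slide and image by confocal without clearing. She should include every stage that looks negative in whole mount before proposing an order.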